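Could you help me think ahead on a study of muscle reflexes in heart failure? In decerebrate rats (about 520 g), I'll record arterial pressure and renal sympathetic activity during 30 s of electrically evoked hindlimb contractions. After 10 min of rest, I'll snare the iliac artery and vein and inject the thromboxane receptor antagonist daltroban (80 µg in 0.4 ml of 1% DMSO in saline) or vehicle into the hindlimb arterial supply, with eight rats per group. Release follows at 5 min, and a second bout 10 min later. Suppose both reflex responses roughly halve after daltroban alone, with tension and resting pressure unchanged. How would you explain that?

Your 80 µg starts at roughly 0.5 mM in the syringe and spends five minutes trapped in the leg, where it can diffuse to sensory endings. Some binds albumin or escapes through collaterals, and release sends much of the remainder into the circulation.

Could that fraction act in the cord or brainstem? The whole dose is only about 0.15 mg/kg, and spreading it through the body gives concentrations roughly twentyfold below those in the snared leg. Daltroban is also an acid, ionised at blood pH, which should limit central entry. Halving the reflex centrally would require this diluted remainder to block receptors carrying much of the response. That is possible but much less likely than local action, and unchanged resting pressure argues modestly against general sympathetic depression.

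The drug left in the leg also reaches vessels and platelets, so altered perfusion could change metabolite accumulation. However, tension is preserved, and the sympathetic response falls too, so weaker contraction or reduced vascular responsiveness cannot readily explain the result. Your vehicle group covers DMSO, snaring and elapsed time.

I would conclude that thromboxane receptors in the hindlimb, most likely on group III and IV muscle afferents, contribute substantially to the reflex in these rats. Thromboxane or related endogenous ligands sensitise those endings, so blockade reduces afferent input, sympathetic outflow and the pressure rise. The same dose given intravenously should have little effect and would confirm the location. Claiming that this contribution is specific to heart failure would need shams.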